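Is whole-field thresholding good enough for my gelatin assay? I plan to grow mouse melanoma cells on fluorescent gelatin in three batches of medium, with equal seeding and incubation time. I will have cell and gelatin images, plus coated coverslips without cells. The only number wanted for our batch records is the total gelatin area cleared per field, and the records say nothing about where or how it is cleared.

Most people would threshold the gelatin channel and add up all the dark area, and that is the right approach here.

Pooling causes trouble when you want to describe degradation beneath cells, or to explain how a treatment acts. In a mouse melanoma line, spots on open gelatin can change much more than spots under each degrading cell. Those questions call for separate counts, with distant spots divided by cell-free area. A claim about secretion would also need cell tracking and tests of conditioned medium.

Your records ask only for total clearance. Assigning a dark patch to one compartment or the other cannot alter the sum, and it contributes the same area whether it is a footprint or the work of released protease.

Keep exposure, field size and threshold consistent, and choose fields without regard to how degraded they look. Measure dark area across each entire field, using your coverslips without cells to estimate background. Average the fields for each coverslip, and compare the three batches on that pooled total.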